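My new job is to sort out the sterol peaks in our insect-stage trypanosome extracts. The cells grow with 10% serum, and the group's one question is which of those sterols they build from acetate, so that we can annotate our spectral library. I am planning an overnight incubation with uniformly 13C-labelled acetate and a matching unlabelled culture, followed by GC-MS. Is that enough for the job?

I know of one way this experiment can deceive me. In serum-grown procyclic T. brucei, fatty acids show no clear 13C enrichment, although 14C-acetate goes into them about as much as into sterols. If I had to measure fatty acid incorporation, or compare the two classes, I would use the radioactive assay.

But the library needs only the identities of the sterols made from acetate, and 13C GC-MS does that well. It detects label in the endogenous sterols and gives me a spectrum for each peak. Counting a sterol band on a plate would not tell me which individual compounds carried the label.

I will identify each peak from its retention time and spectrum, then compare its isotope pattern between labelled and unlabelled cultures. Cholesterol imported from the serum should stay at background, which gives me a handy internal comparison. Label in the other sterols will confirm that the tracer got in.

The plan is enough as it stands. I will book the GC-MS and annotate the clearly enriched sterols as made from acetate.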